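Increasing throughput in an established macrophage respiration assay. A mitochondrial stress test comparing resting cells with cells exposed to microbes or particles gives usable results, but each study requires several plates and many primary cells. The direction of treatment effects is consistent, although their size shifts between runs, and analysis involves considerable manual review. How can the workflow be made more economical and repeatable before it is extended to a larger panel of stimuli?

Make each plate a complete comparison, with its own resting control and a reference stimulus from one frozen batch. Consistent directions suggest the assay is sound, and shifting effect sizes are normal with primary cells.

Use a 96-well format and titrate cell density and FCCP once, choosing the fewest cells that give a reliable signal. Subsample existing data to see whether three or four wells per condition suffice, and spend the savings on more donors. Bank cells, fix reagent lots and timings, and randomize positions.

Script the analysis with preset exclusion rules, normalization to nuclear counts and one primary endpoint, treating donor and plate as blocks. Validate it against manually reviewed runs.

Then screen new stimuli at two doses, reserving full titrations for hits. Include stimulus-only wells, since microbes can respire and particles can disturb readings. With heavy mycobacterial loads, FCCP can inflate the rotenone/antimycin A background, so pilot matched FCCP-free wells and, if their background is lower, use it to calculate basal respiration and proton leak.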